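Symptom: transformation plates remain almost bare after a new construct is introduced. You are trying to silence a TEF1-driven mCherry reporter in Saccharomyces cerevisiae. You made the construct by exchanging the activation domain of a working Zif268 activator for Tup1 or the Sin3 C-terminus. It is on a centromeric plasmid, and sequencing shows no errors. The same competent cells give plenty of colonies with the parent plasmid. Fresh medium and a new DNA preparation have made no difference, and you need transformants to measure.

**Likely cause.** The fusion itself is blocking growth. Zif268 can be tolerated in an activator yet crippling when joined to these corepressors. Its nine-base site is expected roughly 90 times in the yeast genome, from 2G/4^L with genome size G and site length L. Silencing even one essential gene could stall the cells. A centromeric plasmid and a moderate promoter do not protect them.

**Remedy.** Change the DNA-binding domain to TetR, which recognises a 19-base operator and allows normal colony growth with the same repression domains.

1. Join TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Expect repression of around a hundredfold or more. Cyc8 or Mig1 residues 123–504 also work well, while the Sin3 C-terminus is much weaker.
2. Drive the fusion from the HAC1 promoter, which is enough to silence a strong target.
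3. Place four tet operators in the reporter's TEF1 promoter. You should not need a promoter library. Because insertions can change expression, use this modified reporter without repressor as the baseline.
4. If a zinc finger is mandatory, build the TetR version alongside it and confirm growth before booking measurements. Weaker or inducible expression is unproven. Attaching the Mig1 C-terminus to Zif268 can permit growth but leave separate repressed and unrepressed populations.
5. Test every fusion in the final strain, since background can alter tolerance. Colonies should be pickable in two or three days.
6. Examine single-cell fluorescence. With a plasmid-borne repressor, expect about nine cells in ten to be dark and the remainder brighter, possibly from plasmid loss. Verify that 50 µM tetracycline restores expression across the population.

**Limits.** The growth evidence is thin and qualitative, and off-target binding is inferred. It does not rule out longer zinc-finger arrays, other binding domains or other hosts. Plate any such design beside an empty-vector control to judge it yourself.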